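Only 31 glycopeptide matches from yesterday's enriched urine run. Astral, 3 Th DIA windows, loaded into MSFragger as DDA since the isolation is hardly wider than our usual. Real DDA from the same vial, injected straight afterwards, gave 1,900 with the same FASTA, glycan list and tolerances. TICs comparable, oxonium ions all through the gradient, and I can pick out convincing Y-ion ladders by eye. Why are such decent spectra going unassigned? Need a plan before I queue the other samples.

The problem is loading the file into MSFragger as DDA. That search expects a measured precursor mass, whereas a DIA scan reports the centre of its isolation window. With 3 Th windows, the real precursor can be 1.5 Th away, over 1,000 ppm at m/z 1,200, against a tolerance of perhaps 20 ppm. The charge is also missing or just a default. Glyco searching gets the glycan mass from the difference between precursor and peptide, so even beautiful Y-ion ladders fail. Your 31 are probably precursors that happened to fit, or false matches.

To confirm it, take a few strong DDA identifications and find their DIA scans at the same retention times. The recorded precursor values should sit on the fixed window grid, while MS1 shows the true monoisotopic peaks elsewhere.

Yesterday's file is very likely fine. For coverage, search it directly in Byonic, computing precursor mass and charge from MS1. Allow two precursors per scan, with 10 ppm precursor and 20 ppm fragment tolerances, and filter to 1% FDR. DIA-Umpire followed by MSFragger is a fallback, but expect far fewer matches. Don't just widen the precursor tolerance, because an uncertainty of several daltons confuses compositions. Two fucoses and one NeuAc differ by only 1.02 Da.

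For quantification, load FragPipe's glyco-N-DIA workflow, mark that file as DIA and the companion run as DDA, and build the library. Version 22.0 by default exports only glycans with UniMod identifiers, so compare the library's peptide and glycan pairs with your DDA identifications. If compositions are missing, try importing the DDA results into Skyline and extracting there, checking that they reach the output. Otherwise, report that quantification covers a subset.

Before queuing, check that the DIA windows cover the precursors in your DDA results. Standard Astral methods often stop at m/z 980, which would miss many glycopeptides even with the right search. Match the collision energy and fragment range to the DDA method as well.

Go ahead once the reanalysis recovers a substantial share of the 1,900 and a dozen spot checks show coeluting Y ions with the correct MS1 isotope envelope, since peptide FDR doesn't validate glycans. Add a few DDA runs of a pool of all the samples, ideally fractionated, so the library represents more than one urine, though this won't restore glycans dropped at export. If recovery stays poor and the samples can't wait, run them by DDA with MS1 quantification, since you know that acquisition works.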